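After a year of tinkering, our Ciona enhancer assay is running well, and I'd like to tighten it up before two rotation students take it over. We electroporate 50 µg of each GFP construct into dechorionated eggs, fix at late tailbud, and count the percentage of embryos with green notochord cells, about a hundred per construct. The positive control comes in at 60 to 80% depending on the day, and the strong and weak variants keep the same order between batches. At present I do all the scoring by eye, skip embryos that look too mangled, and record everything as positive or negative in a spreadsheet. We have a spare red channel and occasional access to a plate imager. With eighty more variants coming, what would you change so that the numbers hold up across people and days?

The biggest gain will come from co-electroporating a red notochord control, so that you score green only in embryos that received DNA. Your stable ranking suggests that the assay itself is sound.

- Add about 10 to 20 µg of Brachyury-driven H2B-mCherry to every sample, keeping total DNA and volume constant. Report the percentage of red-positive embryos that are also green.
- Include the positive control, a weak variant and an empty vector in each batch. Express results relative to that day's positive, and set a rejection threshold beforehand, perhaps below 50%.
- Define "mangled" using brightfield examples, exclude before viewing GFP, and record the number excluded, since it can reveal toxic DNA preps.
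- Code the tubes and score as absent, weak or strong against reference pictures, noting ectopic expression separately. Have everyone score the same hundred embryos until agreement reaches about 90%.
- Test each variant on three days, randomising the order and splitting variants across students. Fifty to a hundred embryos is enough, because the electroporation is your replicate.

Fix at a defined stage and rearing temperature, and save images at constant exposure so that anything can be rescored. Use the plate imager for green-to-red intensity ratios on close calls and strong variants, where percentages saturate. Before believing a surprising result, repeat it with a fresh plasmid prep.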